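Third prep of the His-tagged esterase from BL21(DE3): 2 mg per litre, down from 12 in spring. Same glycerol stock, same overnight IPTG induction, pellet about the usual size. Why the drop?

My first suspect is that non-expressing cells are taking over, which happens readily with BL21(DE3) glycerol stocks and still gives a normal pellet. Retransform from verified plasmid, start from fresh colonies with 0.5% glucose in the starter, and use fresh IPTG. If you select with ampicillin, switch to carbenicillin.

Before regrowing, run whole cells, soluble and insoluble fractions, flow-through and eluate on a gel, using any samples you kept. A weak whole-cell band confirms poor expression. A strong insoluble band means aggregation or incomplete lysis, so check the sonicator and induce at a verified 18 °C. Esterase in the flow-through suggests tired resin or drifted buffer, so recharge the nickel and remake the buffer at pH 8.

Screen three new colonies at small scale before committing a litre.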